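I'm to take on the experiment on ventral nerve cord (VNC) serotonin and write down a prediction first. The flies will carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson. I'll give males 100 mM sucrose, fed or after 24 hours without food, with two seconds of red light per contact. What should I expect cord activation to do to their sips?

I keep writing "cord", but the light will reach the whole fly. All that confines the activation is a gene's expression pattern. Genes get their reputations from the places where people have looked, and any overlooked cells will be switched on along with mine. It reminds me of mapping the silencing complex HUSH by its subunit MPP8. That protein also binds the genome without HUSH, and can gain signal while the complex is disappearing.

So who else is in my pattern? This flip-out clears most of the brain, but can leave a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL ones seem to be sugar-responsive cells, though only their position says so. With sucrose as the food, I could easily hand the cord an effect that starts in the head.

My prediction, on thin evidence, is moderately longer sips in starved males and little change in fed ones. That is a prediction for VNC, SEL and PLP cells activated together, and I'll word any result that way. I'll image the effector with serotonin co-staining in several flies of this exact genotype, counting both clusters. Then I'll look for a selective SEL driver, or a way to remove the brain expression. I can credit the cord only if sips still lengthen once I've verified that removal.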